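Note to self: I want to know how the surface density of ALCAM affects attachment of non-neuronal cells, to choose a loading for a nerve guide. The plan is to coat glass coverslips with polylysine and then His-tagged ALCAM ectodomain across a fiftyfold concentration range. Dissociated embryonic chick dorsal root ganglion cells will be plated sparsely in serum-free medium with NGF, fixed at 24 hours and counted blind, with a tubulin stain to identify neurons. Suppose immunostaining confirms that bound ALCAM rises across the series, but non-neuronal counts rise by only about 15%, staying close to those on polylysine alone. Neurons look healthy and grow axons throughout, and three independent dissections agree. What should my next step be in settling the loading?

Bound ALCAM rises across the series, yet counts stay near those on polylysine alone. Three agreeing dissections and blind counting make noise or scoring bias an unlikely explanation, and the staining argues against the coating having saturated at the lowest concentration.

Healthy neurons suggest that nothing is broadly toxic, although their axons do not prove that the ALCAM is active, since they can grow on polylysine with NGF. Axons could also offer glia a foothold, but sparse plating limits that. Serum-free medium removes most competing adhesive protein, and division over 24 hours is unlikely to cancel a large attachment difference so neatly. The small His tag is unlikely to provide much adhesion itself.

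The polylysine is harder to dismiss. It holds the ALCAM on the glass, but its positive charge also holds cells. If most cells capable of attaching already do so on that layer, even strongly adhesive ALCAM can add very little, especially with a whole day allowed for settling. Adding protein may also cover some of the charge, replacing one kind of adhesion with another while the total barely moves. The flat curve therefore cannot tell me that ALCAM density is unimportant, or that the lowest loading would suffice on a guide with a different surface. More dissections or a wider range on the same undercoat would preserve that ambiguity.

My next step is to repeat the density series on a cell-repellent PEG surface bearing nickel-NTA, using the His tag to anchor the ALCAM, and count non-neuronal cells retained after a standardized gentle rinse at about two hours. I will include the nickel-charged surface without ALCAM to confirm that background attachment is low, and remeasure bound ALCAM so that the loading is chosen by surface density. I am confident that the present result cannot settle the loading, and think masking by polylysine is likely, though ALCAM may still prove a weak adhesive for these cells.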